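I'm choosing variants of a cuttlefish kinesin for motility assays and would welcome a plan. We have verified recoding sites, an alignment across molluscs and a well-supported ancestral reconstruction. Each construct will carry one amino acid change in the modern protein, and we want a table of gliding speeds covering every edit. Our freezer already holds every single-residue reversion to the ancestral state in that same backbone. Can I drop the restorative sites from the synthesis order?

Your freezer already contains the reversions, and a restorative edit produces exactly the same protein as the corresponding reversion. So yes, drop them from the order.

Filtering by ancestry causes trouble when it is used to decide whether editing is merely compensatory, because a formerly tolerated G fits useful editing too. That question requires keeping all sites, bounding how many would have to prefer G, and testing for the implied substitutions. Your filter only avoids buying duplicates and assumes nothing about fitness.

Translate each edited codon and compare the residue with the ancestral one. Where they match, confirm the stored construct by sequencing. Order all the others, including any whose match is uncertain. Then prepare old and new variants together and assay them alongside the unedited protein under identical conditions.

Report the results as effects on motor speed. Labs disagree about whether conserved cephalopod recoding is adaptive, so if you later pursue that claim, check it across species sets and rules for calling ancestral editing. This order needs no such analysis.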